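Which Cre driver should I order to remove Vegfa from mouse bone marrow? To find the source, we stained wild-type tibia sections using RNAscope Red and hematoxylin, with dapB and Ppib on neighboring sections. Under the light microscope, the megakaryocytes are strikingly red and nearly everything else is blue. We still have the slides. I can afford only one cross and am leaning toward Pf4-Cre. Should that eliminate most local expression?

Hold the order until you have examined those slides through a TRITC/Cy3 filter. Your choice assumes that the blue cells are negative, but dense marrow nuclei can conceal red dots while megakaryocytes remain easy to see. Numerous weak expressers could leave plenty of Vegfa after a megakaryocyte deletion. The red precipitate is fluorescent, so checking costs only microscope time.

1. Record fields in brightfield for morphology, then capture the same fields in fluorescence. Widefield is enough, though confocal can help with overlapping cells.
2. Expose for the faintest dots, and take an extra, shorter exposure if megakaryocytes saturate. Acquire dapB at matching settings. Treat diffuse glow or signal shared with the green channel as suspect, especially over bone and erythrocytes.
3. Align the images. Define cells from brightfield and count their dots from fluorescence, marking those on common borders as unassigned.
4. Derive intensity, size and dots-per-cell thresholds that admit fewer than 1% of dapB cells. Accept "not detected" only below those thresholds and with good Ppib staining.
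5. Score megakaryocytes and small cells in both modes. For each class, calculate the missed fraction as fluorescence-only positives divided by all fluorescence positives. Repeat with somewhat stricter and looser thresholds.
6. Assemble paired panels with controls, and tabulate percent positive apart from signal strength. Amplification makes brightness only an approximate measure of RNA.

The evidence for masking is qualitative and concerns Tgfb1, and the overlay and thresholds have not been validated, so let your own Vegfa counts guide the purchase. If signal remains largely confined to megakaryocytes, Pf4-Cre is a reasonable choice. If many small cells are positive, that cross would mainly test the megakaryocyte contribution. To remove most local expression, identify the other sources with lineage markers and choose a driver that covers them too.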